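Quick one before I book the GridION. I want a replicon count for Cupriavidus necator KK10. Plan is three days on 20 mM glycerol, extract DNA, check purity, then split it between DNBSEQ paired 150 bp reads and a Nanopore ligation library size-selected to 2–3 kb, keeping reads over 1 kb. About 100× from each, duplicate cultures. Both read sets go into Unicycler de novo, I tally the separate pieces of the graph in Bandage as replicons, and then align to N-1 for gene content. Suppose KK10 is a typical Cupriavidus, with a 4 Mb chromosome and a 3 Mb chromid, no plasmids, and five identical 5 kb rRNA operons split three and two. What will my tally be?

Follow a piece of DNA carrying an rRNA operon. After three days on glycerol, the cell may be full of storage polymer, but its chromosome and chromid are still separate circles, and any polymer carryover mainly affects yield and purity. The important change comes at library preparation, when the fragments you keep are only 2–3 kb long. A fragment can hold one unique flank and part of the operon, or sit wholly inside it, but it cannot reach both flanks of a 5 kb repeat.

Unicycler will therefore collapse the five identical operons into one node at about five times the usual depth, connected to sequence from both replicons. The 150 bp pairs cannot resolve it, and neither can more coverage at these lengths. Leaky size selection could rescue you, but that needs several reads of roughly 6 kb or more across nearly every copy, which your selection is designed to remove.

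Your tally will most likely be one, although the true count is two. Bandage should show a single component of about 7 Mb, with five long contigs looping through a shared repeat. Before booking, switch to gently extracted, unsheared DNA and retain reads of 10 kb and longer. You should then get two closed circles of about 4 and 3 Mb.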